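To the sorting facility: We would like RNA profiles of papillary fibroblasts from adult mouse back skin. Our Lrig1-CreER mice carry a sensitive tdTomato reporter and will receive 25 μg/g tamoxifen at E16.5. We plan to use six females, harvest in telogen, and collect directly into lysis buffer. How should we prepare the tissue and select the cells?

Thanks for the details. The tempting gate is tdTomato, which would leave one marker deciding what enters the tube. A marker earns its reputation under particular conditions, and elsewhere it may select additional cells, whose properties are then credited to the intended ones. Immunologists meet this when an antibody against CD4, meant to remove helper T cells, itself slows a mouse myeloma, probably because the tumour carries CD4 too.

Your marker is known as an upper dermal label, but your dose and reporter favour efficient recombination. Any deeper cells it marks would contribute their transcripts to your "papillary" profile, and digestion would erase the evidence of where they lived.

Efficient Lrig1-CreER induction at E16.5 does reach deeper. Whereas sparse induction marks mainly arrector pili and dermal papilla, yours is likely to include abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Before booking, section a pilot litter, with uninduced controls, and count the red fraction of PDGFRα+ cells in each compartment. If the label is broad, don't rely on adding CD26, which marks most reticular fibroblasts in adults. Either microdissect the papillary dermis between follicles from sections, or let us sort tdTomato+ PDGFRα+ cells and describe them as Lrig1-traced fibroblasts from several layers.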